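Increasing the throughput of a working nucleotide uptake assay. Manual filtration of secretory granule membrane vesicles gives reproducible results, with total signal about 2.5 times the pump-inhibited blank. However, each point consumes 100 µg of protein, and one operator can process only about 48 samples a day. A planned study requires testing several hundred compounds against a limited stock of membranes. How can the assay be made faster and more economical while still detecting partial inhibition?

Move to 96-well filter plates with less protein per well, screen at one concentration, and confirm hits with the manual assay. With a 2.5-fold window, scatter will decide whether partial inhibition is detectable, so optimise before committing the stock.

- Titrate 10, 20 and 40 µg of protein in 25 to 50 µl. Smaller volumes let you raise specific activity affordably. Choose the longest time that remains linear, and check ATP depletion.
- Find out where the blank comes from using wells without membranes. If filter binding dominates, compare glass fibre with your current filter material and pre-wet with buffer containing unlabelled ATP.
- Start and stop with a multichannel pipette, give three or four rapid washes with ice-cold isotonic buffer, then dry and count in the plate. Punch out the filters if there is no plate counter.
- Pool the membranes and freeze single-use aliquots. Put eight vehicle and eight pump-inhibited wells on each plate, with matched DMSO at 1% or less.
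- Run a pilot plate including a known inhibitor, such as DIDS, at about half inhibition. Aim for a Z′ near 0.5, which at your window needs CVs of about 7% in both controls.

Screen at around 10 µM in duplicate on separate plates, and retest compounds that lower uptake by more than three control standard deviations. At 7% CV, that is about 35% inhibition of specific uptake for single wells, or 25% for duplicate means. Four hundred compounds would take ten plates and about 19 mg of protein at 20 µg per well, so reserve extra for optimisation and dose responses.

Counterscreen hits with oxonol V, because pump inhibitors and uncouplers also reduce uptake. Acridine orange alone can miss loss of the membrane potential that drives transport.

If small wells prove too noisy, keep more protein and test pools of four compounds, then resolve the positives. That works best when hits are rare, and also suits manual filtration.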